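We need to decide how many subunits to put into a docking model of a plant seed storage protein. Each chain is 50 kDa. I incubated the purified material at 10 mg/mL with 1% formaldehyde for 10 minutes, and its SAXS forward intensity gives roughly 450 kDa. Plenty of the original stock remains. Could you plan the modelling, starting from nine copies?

A quick nine-copy model could build preparation damage into the structure. Ten minutes in 1% formaldehyde is enough to aggregate purified protein, and forward scattering gives heavy particles extra weight. Smaller oligomers mixed with a few aggregates could produce your mass.

First, measure the original stock and overlay both curves after matched background subtraction and concentration scaling. Discard the fixed dataset if it rises above the control below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ points to large, compact aggregates. Do not assume gel filtration will rescue it.

Next, if you need covalent stabilisation, give fresh protein 1 mM newly dissolved BS³ for 30 minutes in amine-free buffer at pH 7.4. End the reaction with 30 mM Tris, pH 8. Expect little change in scattering from 1-10 mM within an hour, but verify that against your control. Formaldehyde is a second choice, at 0.1% for no more than 20 minutes.

Finally, recalculate the mass from an accepted curve, check that one species dominates, and divide by 50 kDa. Dock that many copies.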